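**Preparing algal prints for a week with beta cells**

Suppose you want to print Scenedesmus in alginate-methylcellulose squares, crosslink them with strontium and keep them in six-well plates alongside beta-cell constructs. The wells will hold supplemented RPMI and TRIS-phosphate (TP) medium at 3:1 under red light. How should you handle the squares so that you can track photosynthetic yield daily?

Avoid moving them directly from crosslinker to co-culture medium. They will look normal, but the algae will not grow and their yield will vanish within four days, even though most ingredients appear compatible.

Drain the 70 mM SrCl₂ after ten minutes and immediately submerge the squares in TP, made with 0.75 g/L sodium nitrate replacing ammonium chloride. A 30-second dip keeps only about one fifth of the usual yield. Leave them covered for five full minutes, then exchange the TP for co-culture medium.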